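The yeast mutation Orc4-R267A is meant to stop a replication-initiating complex from hydrolysing ATP while leaving its grip on DNA intact. Under stringent conditions, however, ATP-stimulated binding disappears too.

An in-frame bacterial deletion is meant to remove just one gene, but may also reduce expression of essential neighbours, possibly through loss of an internal promoter. Both methods can make their target look indispensable by harming something else.

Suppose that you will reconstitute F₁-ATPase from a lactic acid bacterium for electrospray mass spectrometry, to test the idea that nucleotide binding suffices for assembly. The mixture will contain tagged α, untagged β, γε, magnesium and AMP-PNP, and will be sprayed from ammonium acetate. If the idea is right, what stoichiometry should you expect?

Any prediction assumes that the blocking tool is selective, although functions with overlapping parts are hard to separate. AMP-PNP matches the mutation or deletion, and ring completion is the possible casualty. An undersized complex could make you reject a correct idea.

Be prepared for either α₃β₃γε or α₂β₂γε. Analogues are not interchangeable: in one bacterial F₁, the third αβ pair can be missing with AMP-PNP yet present with ADP or ATPγS. The mechanism is uncertain and laboratories' results vary, so test your enzyme.

1. Calculate both masses, including tags.
2. Assemble at 3:3:1 with ATP, ADP, ATPγS, AMP-PNP or no nucleotide.
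3. Start with 2 mM nucleotide and magnesium, retaining both during measurement.
4. Score each ligand against ATP, and confirm missing rings by gel filtration.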